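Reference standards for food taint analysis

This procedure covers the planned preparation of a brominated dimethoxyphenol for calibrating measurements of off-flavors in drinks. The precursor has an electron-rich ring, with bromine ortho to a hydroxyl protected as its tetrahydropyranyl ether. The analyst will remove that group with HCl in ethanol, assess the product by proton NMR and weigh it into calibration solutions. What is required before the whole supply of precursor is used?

1. Put a few milligrams through the intended HCl treatment and workup. In an electron-rich bromoaminocatechol ether with bromine para to the protected hydroxyl, methoxymethyl removal with methanolic HCl replaces some bromine with hydrogen and some with chlorine. Whether this ring follows suit is unsettled, and a mixture would bias every calibration.
2. Compare the crude product with the precursor by liquid chromatography–mass spectrometry. NMR alone can mislead, because a chloride would share the bromide's aromatic splitting pattern.
3. Calculate the deprotected product's bromine-79 ion and measure from there. A compound 78 units lower with no bromine isotope pair has lost its halogen. One 44 lower with a 3:1 pair, instead of 1:1, is the chloride.
4. If either appears, first try HBr generated from acetyl bromide in methanol, which works for the aminocatechol, and repeat the analysis. If loss persists, try milder conditions or another protecting group.
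5. If deprotection is complete and both side products are absent, prepare the standard with HCl.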